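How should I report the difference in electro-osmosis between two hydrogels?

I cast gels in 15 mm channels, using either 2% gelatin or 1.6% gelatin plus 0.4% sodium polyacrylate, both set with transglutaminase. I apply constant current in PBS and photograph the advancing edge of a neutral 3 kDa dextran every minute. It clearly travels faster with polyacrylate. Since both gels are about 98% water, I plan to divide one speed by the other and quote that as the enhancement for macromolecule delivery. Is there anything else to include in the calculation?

Yes, you need larger tracers in both gels. Your present comparison applies only to 3 kDa dextran.

Even a gel that is 98% water can discriminate by size, and two gels with equal solids can do so in opposite ways. For recipes like yours, be prepared for 70 kDa dextran to have roughly half the mobility of your tracer in plain gelatin, but roughly one and a half times its mobility with polyacrylate. That would turn a fourfold enhancement into about twelvefold.

Gelatin probably sieves big molecules. Polyacrylate may disturb crosslinking and open wider pores, and big molecules excluded from the slow, narrow paths could then outrun small ones. This explanation is unproven and labs do not all see the same behavior, so test it in your channels:

1. Run 3, 10 and 70 kDa neutral dextrans, adding one near your intended cargo if necessary. Use three or more channels per gel.
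2. Work in the medium you will use for delivery. Serum can cut mobility in gelatin by a third or more.
3. Convert current I to field with E = IR/L, using each gel's measured resistance R and your 15 mm length L. Polyacrylate lowers resistance, so your raw speeds were obtained at unequal fields.
4. Image for equal periods with the power on and off. Correct for diffusion with μ = (v_on − v_off)/E.
5. Graph mobility against size, letting each gel slope either way, and quote one enhancement per size.
6. Find S, the large-tracer mobility over the small-tracer mobility, for each gel. The enhancement changes by S_charged/S_plain, so it transfers only when those values match within error.

If size affects mobility, call your measurement tracer transport, since it cannot be read as fluid velocity. Should the biggest dextran win, test it for residual charge without automatically discarding it. Finally, watch for rising resistance in long experiments, which may indicate polyacrylate loss.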